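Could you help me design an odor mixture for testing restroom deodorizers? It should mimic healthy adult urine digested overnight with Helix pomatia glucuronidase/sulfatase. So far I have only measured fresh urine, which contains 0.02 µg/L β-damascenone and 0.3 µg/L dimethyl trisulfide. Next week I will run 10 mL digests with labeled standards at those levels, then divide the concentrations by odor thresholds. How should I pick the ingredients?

Increase those standards first, because your ingredient ranking depends on them. Digestion can lift damascenone roughly thirtyfold and the trisulfide roughly fifteenfold, though neither looks like something that would be conjugated. You would probably be ranking extrapolated values.

Multiply fresh concentration by volume and expected rise, which gives about 6 ng and 45 ng respectively. Add these after incubation. The factors are provisional, so try several urines and respike fresh digests whenever analyte/standard falls outside 0.2–5. Then divide by thresholds, shortlist compounds scoring above one, and check the blend by smell.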